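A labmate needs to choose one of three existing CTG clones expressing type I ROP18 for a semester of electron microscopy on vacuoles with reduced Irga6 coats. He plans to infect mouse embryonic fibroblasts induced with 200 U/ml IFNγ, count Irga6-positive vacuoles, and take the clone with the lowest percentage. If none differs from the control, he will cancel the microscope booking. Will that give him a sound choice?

This plan could lead him to cancel with three suitable clones in hand. In these fibroblasts, type I ROP18 expressed by CTG lowers vacuolar Irga6 detectably only below about 3 U/ml IFNγ, with the largest drop at 0.3 U/ml. A ranking made at 200 U/ml could simply reflect noise. Counting weakens it further, since a vacuole that has lost much of its coat may still be called positive.

He should make the selection as follows.

1. Induce fibroblasts with a series such as 200, 3, 1 and 0.3 U/ml, and agree beforehand that the lowest dose decides the ranking. This is the most important change. He should move upward only if control coats there are too faint to measure.
2. At each dose, run the three clones beside CTG carrying empty vector and CTG expressing kinase-dead ROP18-D394A. The reduction requires kinase activity, so a suitable clone should fall below both.
3. Fix and stain the coverslips together, and use the same unsaturated imaging settings for all lines within a dose.
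4. Choose about 40 vacuoles per condition without looking at their Irga6 signal. Measure the background-corrected intensity of each, and record the positive fraction as well.
5. Rank the clones by their drop in intensity relative to the controls, and confirm the leader in an independent infection.

The same reasoning carries into the electron microscopy. Samples prepared at 200 U/ml would not be expected to show the reduced coats he wants to examine, even with a well-chosen clone. He should keep the booking, select the clone with a reproducible reduction under weak induction, and prepare his samples at that dose.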